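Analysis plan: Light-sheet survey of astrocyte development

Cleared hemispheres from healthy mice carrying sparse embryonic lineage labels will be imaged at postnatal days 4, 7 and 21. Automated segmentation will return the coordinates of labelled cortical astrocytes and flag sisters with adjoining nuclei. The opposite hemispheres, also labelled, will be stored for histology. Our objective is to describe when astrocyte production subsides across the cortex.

Equating flagged pairs with new divisions would greatly exaggerate production at day 21. Sisters disperse less with age and apparently can remain adjacent, so the paired share should stay near a fifth while proliferation almost ceases.

We will therefore section the stored hemispheres and report proliferation as the percentage of labelled astrocytes positive for Ki67 in each mouse. The percentage lying within one nuclear diameter of a sister will be reported separately as spatial arrangement. Because the expected plateau has limited support, we will verify it by plotting both measures against age.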